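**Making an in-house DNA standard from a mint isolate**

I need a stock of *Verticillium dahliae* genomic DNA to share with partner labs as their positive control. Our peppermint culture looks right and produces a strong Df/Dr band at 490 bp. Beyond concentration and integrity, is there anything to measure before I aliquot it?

Verify the species first, or every recipient could inherit a mislabelled control. Both the appearance and the band could belong to *Gibellulopsis nigrescens*, and the primers can pick up *V. isaacii* and *V. longisporum* as well. Send an ITS1/ITS4 amplicon for sequencing, then check that it joins *V. dahliae* in a phylogeny of reliably named *Verticillium* and *G. nigrescens* strains. You also need a negative A1f/A1r result beside a working *V. longisporum* control. The cross-reaction evidence is slim, so partners should test *G. nigrescens* DNA under their own conditions.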